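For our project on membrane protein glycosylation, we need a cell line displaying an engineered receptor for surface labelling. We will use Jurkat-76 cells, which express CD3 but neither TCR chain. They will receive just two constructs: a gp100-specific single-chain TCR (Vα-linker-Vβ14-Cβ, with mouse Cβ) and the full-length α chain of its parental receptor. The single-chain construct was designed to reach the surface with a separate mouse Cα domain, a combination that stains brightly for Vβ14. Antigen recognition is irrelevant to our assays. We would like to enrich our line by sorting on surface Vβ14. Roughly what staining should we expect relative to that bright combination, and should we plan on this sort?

Your single-chain construct supplies Cβ, but it needs a Cα partner to assemble fully with CD3 and leave the endoplasmic reticulum. Jurkat-76 provides the CD3, and your full-length α chain provides Cα, including the charged transmembrane residues that recruit CD3δε and ζ. If that α chain is human, the species difference should not prevent assembly, because human Cα can pair with mouse Cβ.

The real question is whether its extra Vα gets in the way. The tethered Vα is held near Vβ at an effective concentration probably in the millimolar range, so it should initially win that contact. However, variable domains associate fairly weakly and can separate repeatedly, while the constant domains, their disulfide and CD3 hold the larger complex together. Once the α chain has docked, its own Vα is also at high local concentration and is a natural match for this Vβ. One Vα will be left over, but flexible connections should let it sit aside. That is more likely to cost some folding and export efficiency than to abolish export.

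Competition would matter in an ordinary T cell, where a normal β chain would capture much of the α chain and CD3. Here there is none, so even a less favoured pairing can accumulate. A displaced Vα could impair gp100 binding, which you do not need, while the Vβ14 epitope should remain accessible. If the bright combination displays tens of thousands of receptors per cell, even a fifth of that should be distinguishable from receptor-negative cells. Since neither construct should surface efficiently alone, staining also selects for cells carrying both.

Yes, plan on the Vβ14 sort with your two constructs. Expect a clearly positive population, probably dimmer than the separate mouse Cα combination, at around half its intensity. I am fairly confident that staining will be sufficient for sorting, although the ratio could be off by twofold or somewhat more.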